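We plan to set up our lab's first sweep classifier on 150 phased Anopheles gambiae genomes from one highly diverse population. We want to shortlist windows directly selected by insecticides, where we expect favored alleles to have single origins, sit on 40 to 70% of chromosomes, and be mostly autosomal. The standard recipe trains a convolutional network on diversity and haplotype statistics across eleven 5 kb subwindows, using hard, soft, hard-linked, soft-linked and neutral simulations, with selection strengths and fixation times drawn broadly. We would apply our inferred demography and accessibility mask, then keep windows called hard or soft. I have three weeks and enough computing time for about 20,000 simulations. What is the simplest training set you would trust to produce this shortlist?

The standard five classes are a sensible starting point, provided the simulated sweeps resemble those being sought. Demography and masking are already matched, and mostly autosomal targets make separate X chromosome training unnecessary for a first pass.

The main mismatch is sweep stage. Drawing fixation times means training on completed sweeps, whereas the targets sit at 40 to 70%. These should show one long, common haplotype among diverse backgrounds, with much diversity retained. That can resemble a completed soft sweep, which would still be shortlisted. It can also resemble the flank of a completed hard sweep, where recombination has rescued some haplotypes. The true target could therefore be called linked and discarded, even while accuracy on held-out simulations looks excellent, though results differ between labs on how often partial sweeps are mislabeled this way.

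Keeping linked calls would recover such targets but sacrifice localization. Dropping linked training examples would likewise encourage calls on sweep flanks. Soft classes are more dispensable, since single origins favor one sweeping haplotype, unless the allele was old and recombined before selection.

The simplest defensible set therefore has three classes: neutral, an ongoing single-origin sweep in the central subwindow, and the same sweep in a flanking subwindow. Using 6,000 each gives 3 × 6,000 = 18,000 simulations, leaving 20,000 − 18,000 = 2,000 for testing. Sweeps should be recent, span moderate to strong selection, and be sampled at frequencies of roughly 30 to 80%, with the planned demography, mask and sample size. Central-sweep calls form the shortlist.

This is very likely to suit the targets better than training on fixed sweeps, although localization to 5 kb is much less certain. Because strong selection could carry haplotypes across the whole 11 × 5 = 55 kb span, adjacent calls should be merged into candidate regions. Recovery of a known resistance locus segregating at intermediate frequency in this population would provide a check independent of the simulations.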